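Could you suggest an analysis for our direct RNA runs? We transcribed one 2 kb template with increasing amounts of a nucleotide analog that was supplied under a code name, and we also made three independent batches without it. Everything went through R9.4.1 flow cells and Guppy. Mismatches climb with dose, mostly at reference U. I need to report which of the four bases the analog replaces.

Don't report U yet. It is already the least reliable call with this setup, and transcript-wide mismatches can rise most there even when cytidine is modified. Subtracting an overall baseline leaves that rise intact.

Instead, calculate mismatches / (matches + mismatches) at every well-covered position and subtract that position's mean in your unmodified batches. Rank the differences and count reference bases in the top and bottom 5%. Your candidate is the base enriched at the top against both the bottom and the whole transcript. Check that enrichment survives other cutoffs and vanishes between controls.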